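Can a model fit well and still be wrong inside?

Chemists sometimes model a molecule's energy as single-atom contributions plus interactions. Pinning the former to the average training energy forces the interactions to make up for an unrealistic baseline. Routine tests look fine, but an unfamiliar twist can send the predicted energy downhill instead of up, probably because deep binding was never represented.

Agreement with data offers little protection when one term can cover for another.

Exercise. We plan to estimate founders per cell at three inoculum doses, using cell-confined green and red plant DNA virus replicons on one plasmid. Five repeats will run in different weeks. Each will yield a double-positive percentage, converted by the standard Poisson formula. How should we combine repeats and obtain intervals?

Solution. Every repeat uses the same unverified constant, and averaging cannot remove an error that they all inherit. The assumed equal colour share is our atomic baseline, and founder number covers for it. Imbalance depresses doubles, so we could obtain narrow intervals around half the true value.

Replicons delivered together can still found unequally. Unlike an atom's energy, their share changes between repeats, so no replacement constant will do, and percentages of doubles are insufficient. Record green-only (G), red-only (R) and double (B) counts, and calculate λ = ln(1 + B/R) + ln(1 + B/G) for each sample. If repeats agree, fit one λ per dose by maximum likelihood, with a separate share per repeat. Bootstrap whole plants for intervals.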